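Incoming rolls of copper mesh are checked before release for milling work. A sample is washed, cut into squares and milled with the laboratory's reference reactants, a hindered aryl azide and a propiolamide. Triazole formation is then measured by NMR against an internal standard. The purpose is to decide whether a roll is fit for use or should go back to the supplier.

1. Confirm the azide's heat and impact stability, and exclude sodium azide, which forms explosives with copper or dichloromethane.
2. Include 1.0 equivalent of sodium ascorbate, because sound metallic mesh can perform poorly without it.
3. Run a second jar without ascorbate, since the benefit is thinly documented and may vary.
4. Mill at 30 Hz and measure at 3, 6 and 8 h, because early readings can miss most of the attainable product.
5. Judge the roll after conversion with ascorbate levels off, so that usable mesh is not returned.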